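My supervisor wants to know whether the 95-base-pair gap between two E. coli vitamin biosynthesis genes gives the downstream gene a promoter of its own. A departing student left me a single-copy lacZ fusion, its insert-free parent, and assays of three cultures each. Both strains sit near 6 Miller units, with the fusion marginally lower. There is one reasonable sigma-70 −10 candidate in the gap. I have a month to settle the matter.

The tempting move is to grow a dozen more cultures and run a t-test against the parent. But that would only tell me more precisely whether two different constructs differ. Cloning the gap might have removed a few units of background, perhaps by breaking an accidental promoter at the junction, and a weak promoter could be replacing most of them. I cannot assume this happened, but I cannot call the result negative either.

The month is better spent on one point mutant. After checking both strands for overlooked candidates and trying to map the start, I will turn the −7 T into A, keeping the same 95-base-pair length and cloning ends. Any additional promoter facing lacZ must also be disabled in my baseline strain.

I will assay fusion, mutant and parent in parallel, then take fusion minus mutant as the activity. If the mutant repeatedly reads lower, the gap is active despite never exceeding the parent, and I will check by in vitro transcription. If it does not, I will report no detectable activity from that element under these conditions. Today the question remains open.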